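Dear student,

What could be a better control than the other side of the same ear? Yet when ultraviolet light repeatedly strikes one face of a mouse's ear, deep pigment rises there and falls, for unknown reasons, on the shaded face. Comparing faces exaggerates the gain. Any reference that treatment can reach may distort a comparison.

Now to your plan.

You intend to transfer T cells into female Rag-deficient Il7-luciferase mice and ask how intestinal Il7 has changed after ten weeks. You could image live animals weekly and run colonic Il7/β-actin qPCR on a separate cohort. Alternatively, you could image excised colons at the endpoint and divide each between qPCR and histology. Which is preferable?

Your shaded face is β-actin, much of which comes from the epithelium that makes IL-7. Unlike the ear's two faces, your two quantities can fall together, hiding a loss. Without T cells, surplus IL-7 thickens this epithelium, and transfer reverses that. The image registers the shrinkage, whereas the ratio largely cancels it, so you could wrongly blame one assay.

Indeed, light can fall while Il7/β-actin rises, apparently because T cells consume IL-7 and release its gene from feedback repression. Not every lab finds this, so test it with the second design. Count producers per crypt in recipients and untransferred controls, and divide the fold change in light by the fold change in producer number. The result should point the same way as your qPCR.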